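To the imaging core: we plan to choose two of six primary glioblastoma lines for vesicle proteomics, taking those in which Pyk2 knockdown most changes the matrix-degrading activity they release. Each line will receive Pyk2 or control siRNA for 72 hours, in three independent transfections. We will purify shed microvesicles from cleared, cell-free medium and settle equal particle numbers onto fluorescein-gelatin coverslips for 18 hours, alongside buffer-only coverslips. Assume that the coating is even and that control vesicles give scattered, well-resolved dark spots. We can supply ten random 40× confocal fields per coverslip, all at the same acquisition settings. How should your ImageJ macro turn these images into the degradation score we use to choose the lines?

Your images should show a bright, even sheet with separate dark holes and no cells. That removes the need for cell masks or normalisation per nucleus, and the question becomes whether dark area fairly tracks digestion.

Area would mislead if holes merged or the whole sheet faded. With scattered spots covering a few percent of the field, even a threefold increase produces little overlap. Soluble proteases could cause diffuse fading, but purification should remove most of them, and discrete spots suggest that local digestion dominates.

Mean intensity would be a weaker measure. Holes covering 2% of a field at half brightness lower its mean by only 1%, which ordinary lamp, laser or focus drift could swamp. Each hole, however, is 50% darker than its surroundings and easy to segment. Counting spots alone would miss changes in their size, whereas area captures both.

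Sampling should be adequate. Even twenty spots per field gives two hundred per coverslip and about 7% counting error, probably less than the variation between transfections. Only some vesicles will reach the gelatin in 18 hours, but that fraction should largely cancel within a line if their sizes stay similar. Equal loading does mean that you are scoring activity per particle, rather than the amount shed.

I would have the macro divide each image by a heavily blurred copy, apply one fixed darkness threshold and minimum spot size chosen from buffer and control images, and report percent degraded area. Average the ten fields, subtract the matching buffer value, and take the log ratio of knockdown to control for each transfection. Choose the two lines whose mean across the three transfections lies furthest from zero. Check a blinded sample of masks against the raw images, and confirm that control areas sit well above buffer, so the ratios are stable. I am fairly confident in this score, although closely ranked lines may be effectively tied.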